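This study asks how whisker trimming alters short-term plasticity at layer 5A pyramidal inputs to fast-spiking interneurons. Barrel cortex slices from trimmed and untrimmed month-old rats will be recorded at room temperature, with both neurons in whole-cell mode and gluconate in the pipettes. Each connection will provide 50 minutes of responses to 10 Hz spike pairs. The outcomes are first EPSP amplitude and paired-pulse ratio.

Groups will be compared at matched times after pyramidal break-in, separately at 0–10 and 40–50 minutes. Whole-recording averages could obscure facilitation, because presynaptic dialysis appears to increase release here, almost doubling EPSPs within half an hour and lowering the ratio. Early values probably better represent intact synapses.

Because evidence for the source is limited, we will replace each partner in separate experiments, after holding the other for at least 45 minutes. Drift that restarts only with a fresh pyramidal cell will support timing everything from that cell.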